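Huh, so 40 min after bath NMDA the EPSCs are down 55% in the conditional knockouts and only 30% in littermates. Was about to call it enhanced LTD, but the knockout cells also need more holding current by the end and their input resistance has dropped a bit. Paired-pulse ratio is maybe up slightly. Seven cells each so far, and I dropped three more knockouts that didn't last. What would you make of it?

I wouldn't call it enhanced LTD yet. My first bet is that the knockouts tolerate NMDA less well, so part of that 55% is injury. Rising holding current, falling input resistance and three lost cells all fit, and dropping those cells may understate the vulnerability. The knockouts might also run down regardless of NMDA, or have truly larger LTD alongside the damage. A slight paired-pulse rise hints at reduced release but can't separate these.

Start by plotting each cell's depression against its changes in holding current, input resistance and series resistance. Apply the same limits to both genotypes, say 20% for the resistances, and report losses by group. If stable knockouts still depress by about 55%, that's encouraging, though seven cells is thin and mice are the real n.

Next, interleave vehicle recordings of equal length, blind to genotype, to test for rundown. If you use plain washout in adult hippocampal slices, lingering NMDA may keep cells depolarized. Try five minutes of 100 µM APV immediately after the NMDA in all groups, vehicle included, and check that recovery improves and littermates still depress. If needed, halve the NMDA concentration or shorten the exposure until both groups recover fully. Compare NMDA/AMPA ratios in untreated slices too, as larger NMDA currents could explain both effects.

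The most convincing test is synaptic induction, such as 1 Hz for five minutes at −40 mV, with an unpaired control pathway. If the cells still won't last and the deletion is widespread, use fields and monitor the fibre volley. Larger, input-specific depression in healthy knockouts would justify the claim.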